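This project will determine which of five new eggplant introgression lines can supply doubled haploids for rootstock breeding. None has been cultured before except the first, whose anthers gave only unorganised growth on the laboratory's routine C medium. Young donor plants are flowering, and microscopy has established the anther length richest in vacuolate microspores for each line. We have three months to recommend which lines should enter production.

Design. No line will be declared unresponsive from C medium alone, because genotypes that only callus on its 2,4-D and kinetin may form embryos directly on another formulation. Each line will contribute three dishes of 15 anthers to C medium and three to 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Both arms will receive 24 hours of bud chilling at 4 °C, eight days of dark induction at 35 °C, and subsequent culture at 25 °C with 16 hours of light and transfers to R medium every 15 days.

Outcomes. The primary outcome is normal embryos per plated anther at one and two months, with the dish as the replicate. Callus will be reported separately. Flow cytometry and donor-heterozygous markers will establish the origin of regenerants.

Decision. Each line will advance on its more productive medium, with anther numbers set as target embryos divided by that yield. Lines already performing well on C will stay on it.

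Interpretation. Prior support for the alternative is limited to one family and season. Any difference will be attributed to the complete formulation, since salts, sugar, hormones and gelling agent all change.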